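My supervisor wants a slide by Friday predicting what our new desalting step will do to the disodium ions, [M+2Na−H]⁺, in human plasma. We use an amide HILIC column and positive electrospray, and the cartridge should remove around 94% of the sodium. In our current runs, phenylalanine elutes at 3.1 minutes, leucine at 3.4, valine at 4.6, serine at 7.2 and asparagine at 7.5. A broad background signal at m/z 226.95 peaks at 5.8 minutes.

The obvious slide would show five downward arrows, since less sodium should mean less adduct. But that reasoning covers only the fraction of ions carrying sodium, and I have been asked about area, which also scales with recovery and ionization efficiency.

That background signal is a sodium formate cluster, so the sodium apex is at 5.8 minutes. Serine and asparagine elute behind it, where they probably have ample sodium but ionize badly. Desalting should ease the suppression and still leave enough sodium for adducts. They both get upward arrows. Phenylalanine and leucine are early, less polar and perhaps less easily suppressed, so they get downward arrows. Valine gets a flat one.

I will label these as tentative and give no fold changes, because the evidence is slight and the mechanism unconfirmed. To check, I will split a plasma pool, desalt half and compare absolute areas for each ion form. Infusing labelled serine after the column during both injections and a solvent blank will show whether suppression really lifts at 7.2 minutes.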